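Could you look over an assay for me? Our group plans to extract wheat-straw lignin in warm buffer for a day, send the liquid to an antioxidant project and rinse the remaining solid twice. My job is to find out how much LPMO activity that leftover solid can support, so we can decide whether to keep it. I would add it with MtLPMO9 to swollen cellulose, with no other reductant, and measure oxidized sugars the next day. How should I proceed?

Oxidized sugars appear when a donor supplies the LPMO with electrons, and wheat-straw lignin releases soluble compounds that do this. After a day's soak at 50 °C, removal of the liquid and two washes, the solid supports only traces of product, so expect a small signal.

Prior handling misleads when you want to judge untreated lignin. Even keeping it with cellulose for a day at 50 °C before adding enzyme can reduce yield, though labs disagree and anyone using that schedule should check it against simultaneous addition. Your question, however, concerns the extracted residue. Soaking and rinsing are how your sample is made, and substituting unsoaked lignin would answer a different question.

Prepare the residue just as the group intends. Add it and the enzyme to the cellulose in triplicate, with matching no-enzyme blanks. Include a separate reaction with 1 mM ascorbate to confirm that the enzyme works. Stop everything after the same time, subtract the blanks, and use the residue's yield to decide whether to keep it.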